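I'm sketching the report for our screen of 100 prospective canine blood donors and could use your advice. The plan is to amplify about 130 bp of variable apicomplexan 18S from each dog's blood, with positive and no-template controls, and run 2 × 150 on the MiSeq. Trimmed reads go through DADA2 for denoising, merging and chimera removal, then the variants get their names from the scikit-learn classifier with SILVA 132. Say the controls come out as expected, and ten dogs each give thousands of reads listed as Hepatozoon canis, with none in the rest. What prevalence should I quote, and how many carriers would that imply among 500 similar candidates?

I'll follow the parasite from the vein to the read table. In a carrier, Hepatozoon canis sits as a gamont inside a neutrophil. It may die while the tube waits, but its DNA should survive ordinary handling, and it cannot multiply there. Extraction from whole blood keeps the white cells, so the target reaches the PCR. A parasite confined to marrow or spleen that day would be missed, however. Multicopy 18S makes the assay sensitive, so I'd expect this to cost an occasional carrier, which affects the wording more than the estimate.

Once amplified, could the molecule turn up under the wrong dog? Index misassignment usually scatters small numbers of reads across many samples. Thousands of reads in ten dogs, none in ninety and clean blanks look quite unlike that. The short insert also lets the sequencer run into the adapter, but trimming removes that sequence and leaves ample overlap for merging.

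Finally, the molecule gets a name. SILVA's species labels are imperfect, and 130 bp cannot separate every close relative, so I wonder whether this could be another Hepatozoon. Changing the count would require some of these dogs to carry a different species that the classifier mistakes for H. canis. That seems unlikely for a variable region and the usual Hepatozoon of dogs. Aligning the few variants against curated sequences, including H. americanum where it occurs, is a quick confirmation.

I would quote a 10% prevalence of detectable H. canis DNA in blood (10 of 100; exact 95% confidence interval about 5–18%). Among 500 similar candidates, that implies about 50 detectable carriers, or roughly 25–90 given the uncertainty in prevalence.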